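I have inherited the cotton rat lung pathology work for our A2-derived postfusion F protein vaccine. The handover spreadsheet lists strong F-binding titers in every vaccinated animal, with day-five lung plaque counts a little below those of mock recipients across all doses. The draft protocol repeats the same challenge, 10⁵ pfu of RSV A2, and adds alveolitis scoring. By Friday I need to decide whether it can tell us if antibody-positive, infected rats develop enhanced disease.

I will keep the A2 challenge at 10⁵ pfu and the planned vaccine doses. Switching to a B strain with barely immunizing doses is warranted when a potent vectored vaccine protects virtually every seroconverter, leaving no infected responders to score. Our rats have antibodies and culturable lung virus together, so I already have the population I need. I will size the groups for the alveolitis comparison, collect lungs on day five, and have the slides read blind alongside formalin-inactivated, mock and prior-infection controls.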